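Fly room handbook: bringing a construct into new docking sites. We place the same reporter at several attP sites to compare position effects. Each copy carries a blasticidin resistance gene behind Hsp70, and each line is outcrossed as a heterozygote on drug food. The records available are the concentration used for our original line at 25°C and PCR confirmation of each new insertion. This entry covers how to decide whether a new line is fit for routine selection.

A quick test under the original conditions could label a sound line as defective. Basal Hsp70 activity may protect against blasticidin at one site yet fail at another, probably because expression there is lower. Diluting the drug to rescue the line risks admitting non-carriers. Determine the need for heat induction and the dose together, for every site.

1. Dry 8 mL of food per vial overnight, then make about 20 holes to three-quarters depth so that the drug penetrates.
2. Apply 160 µL of aqueous blasticidin at 50 times the final concentration and wait 48 hours. Prepare a range of doses plus vehicle, which supplies the baseline.
3. Allocate four vials to each combination of dose, cross and heat treatment. Include each heterozygote outcross and matching non-carriers, both with and without heat, because a useful dose must spare one genotype and kill the other.
4. Add three pairs on day 0 and keep them at 25°C.
5. Give the heated vials 30 minutes in a 37°C bath at 24 hours and again on days 3, 5 and 7, returning them to 25°C each time. Repetition renews expression as larvae feed. Immerse vials only three-quarters to help the parents survive.
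6. Remove parents after the last shock and count adults through day 21, so that slow developers are included.
7. Calculate adults on drug divided by adults on vehicle within each heat treatment, since heat itself may change yield.
8. Adopt the lowest dose giving no non-carriers and about 50% survival in the outcross, with all survivors positive by PCR. Far lower survival suggests weak induction or excess drug.
9. Record dose and heat requirement by site. Lines that pass unheated need no shocks.

This schedule is workable but not a proven optimum. Rear flies for behavioural assays without drug or heat, as their effects are not established.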